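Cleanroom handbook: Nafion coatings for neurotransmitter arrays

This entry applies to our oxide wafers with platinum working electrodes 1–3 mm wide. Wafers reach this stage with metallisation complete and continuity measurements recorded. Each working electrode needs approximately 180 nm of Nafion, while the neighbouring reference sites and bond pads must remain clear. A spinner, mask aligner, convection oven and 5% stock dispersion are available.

1. Pattern openings in 15–20 µm of AZ 4620 or a similar thick resist. This is the key choice. A 2 µm layer looks generous beside the finished coating, but liquid depth is approximately dry thickness divided by solids volume fraction. Here, 180 nm divided by 0.003 gives 60 µm. Shallow walls remain flooded until late, which encourages a continuous membrane that rips or removes pads. High walls break the surface early enough for each pool to separate.

2. Add one part stock to five parts isopropanol. This gives about 0.83% by weight, or roughly 0.3% by volume, dilute enough for a submicrometre coating. Alcohol can attack resist, although this mixture has worked with thick layers.

3. Spin for 3–10 seconds at 750–1000 rpm to spread the liquid over the openings.

4. Bake in the convection oven at 120 °C for 20 minutes to promote bonding. Expect a film in the region of 60–420 nm.

5. Lift off a coupon that includes your smallest electrodes. Use it to settle the solvent, soak time and agitation, because baking can make resist harder to remove.

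6. Measure the coating within the patterned sites, since wells may hold more liquid than a flat wafer. Adjust dilution or speed to reach the target.

7. Scan the edges for rims and tally absent or connected pads. If Nafion spans the walls, reduce the amount applied before considering thinner resist, since lower walls stay submerged longer. Process the wafers once the coupon is satisfactory.

The basis for this procedure is a single laboratory's experience with working devices at millimetre scale and larger. No published comparison establishes the lowest usable resist height or shows that thin resist must fail. Verify any smaller design separately, particularly when pad width approaches wall height.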